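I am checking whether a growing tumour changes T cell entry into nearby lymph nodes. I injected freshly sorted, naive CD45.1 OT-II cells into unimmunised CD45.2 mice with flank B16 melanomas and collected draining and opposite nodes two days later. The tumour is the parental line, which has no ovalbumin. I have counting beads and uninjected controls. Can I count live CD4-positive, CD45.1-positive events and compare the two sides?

Yes, that gate suits this experiment. Requiring CD4 becomes a problem when activated donors spend days in tissue containing their antigen, where a sizeable CD4-negative population can appear and go uncounted. OT-II cells recognise ovalbumin, which your tumour lacks. Your cells went in naive and have had no cognate stimulation, so they should retain CD4.

Select live singlets, then CD4-positive cells, then CD45.1-positive donors. Place the last boundary using nodes from the uninjected controls, and keep it the same for both sides.

For each tube, divide donor events by bead events and multiply by the number of beads added. Divide by the fraction of the node suspension you stained to obtain donors per node. Compare draining and opposite nodes as paired measurements within each mouse.

Report donors as a percentage of CD4 T cells as well, because an enlarged draining node may hold more lymphocytes of every kind. Describe the result as accumulation, since numbers at two days reflect both entry and exit.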